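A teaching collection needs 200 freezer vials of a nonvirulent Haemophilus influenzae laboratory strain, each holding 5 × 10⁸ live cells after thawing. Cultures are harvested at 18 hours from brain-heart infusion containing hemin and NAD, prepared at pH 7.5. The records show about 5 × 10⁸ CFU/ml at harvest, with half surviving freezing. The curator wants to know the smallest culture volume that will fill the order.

Let N be the total cells per ml at harvest, s the fraction still able to form colonies, and f the fraction surviving freezing. Plates measure C = N × s, so n vials of d live cells require

V = n × d ÷ (C × f).

The records give 400 ml, but that is the minimum only if C cannot be raised.

Growth releases acid, so stationary cells experience a pH below the starting value. Starting higher offsets this, and C should rise until the initial alkalinity hinders growth. For this organism, growth remains good even from pH 9.0, where C at 18 hours is roughly four times that from 7.5. With f unchanged, V falls to about 100 ml.

Therefore, maximize C first. Adjust sterile broth to pH 7.5, 8.5 and 9.0 with NaOH, filter, add fresh supplements and inoculate equally. On three days, plate at 18 hours and calculate C = colonies × dilution factor ÷ ml plated. This check matters because the gain may vary between strains. Remeasure f for the best condition, then solve for V.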